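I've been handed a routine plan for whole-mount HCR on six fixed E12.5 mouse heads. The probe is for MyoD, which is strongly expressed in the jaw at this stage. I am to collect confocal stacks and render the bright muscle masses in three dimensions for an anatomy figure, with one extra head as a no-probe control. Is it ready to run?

Probes entering thick tissue make me pause, because enclosed material can escape a treatment. Sputum RNA keeps its bacterial DNA through a removal column, probably because the bacteria never break open.

In the jaw, the corresponding danger is losing a faint, early signal, perhaps through restricted access. Scx can then seem to start after MyoD, and neither more probe nor positive ribs makes that negative reliable. Onset calls need fresh-frozen sections.

But that error requires a weak signal whose absence I would interpret. I'm drawing the shape of a strong one, which is a job that whole mounts do well. The plan can run as written. I'll stain the heads intact at our normal probe concentration, image them and the control with the same settings, and make the renderings.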